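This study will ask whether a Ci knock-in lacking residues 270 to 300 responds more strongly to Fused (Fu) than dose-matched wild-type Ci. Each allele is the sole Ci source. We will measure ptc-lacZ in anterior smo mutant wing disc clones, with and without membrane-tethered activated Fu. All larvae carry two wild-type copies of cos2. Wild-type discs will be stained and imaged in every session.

Losing a site cluster such as S286/T294 can turn Fu stimulation into inhibition when Cos2 is absent. These clones retain Cos2, so we will analyse them as a standard activation assay and expect a rise. Activity will be clone intensity divided by wild-type anterior-posterior border intensity from the same session. For each allele, we will subtract activity without Fu from activity with Fu, then compare these differences two-sided. A larger increase will be read as greater responsiveness, with full-length Ci staining to check abundance and anterior Engrailed scored in case the reporter saturates.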